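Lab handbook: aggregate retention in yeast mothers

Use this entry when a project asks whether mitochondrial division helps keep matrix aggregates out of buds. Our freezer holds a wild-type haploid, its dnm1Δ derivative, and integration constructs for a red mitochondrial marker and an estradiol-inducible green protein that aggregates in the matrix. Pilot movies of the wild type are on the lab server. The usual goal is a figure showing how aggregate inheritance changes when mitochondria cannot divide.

1. Choose dnm1Δ fzo1Δ as the test strain, because it remains tubular without fission. In dnm1Δ alone, unopposed fusion makes nets that concentrate aggregates and can mask or reverse the expected defect. Volume normalization cannot repair this uneven distribution, so use the single mutant only as a morphology control.
2. Include dnm1Δ mgm1Δ to probe residual clustering through the matrix. Its tubules are thought to have a discontinuous matrix, although Mgm1's role in cristae complicates interpretation.
3. Delete DNM1 before either fusion gene, because the reverse order causes fragmentation and mitochondrial DNA loss. Preferably integrate the reporter last.
4. Image the red marker about every ten seconds to confirm that both double mutants are tubular and lack fission.
5. Induce for about 90 minutes to obtain several aggregates. Constitutive expression leaves one or two, which hides clustering.
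6. Track cells for at least 90 further minutes. Log aggregate number, mean distance from their centroid, and location in nets or tubules, since fewer bodies mean fewer chances to enter the bud.
7. Score the fraction of buds receiving any aggregate in 150 to 300 cells per strain, including wild type. Compare at matched starting counts too, so that unequal loads do not mislead you.
8. Check diffusion with t = x²/(2D), where x is aggregate spacing and D is their diffusion coefficient relative to the mitochondrion. Entering 1.6 µm and 0.0001 µm²/s gives about 3.6 hours, longer than two cell cycles.
9. Read slower clustering plus greater inheritance as support for remodeling. Expect the strongest effect in dnm1Δ mgm1Δ, but measure the sizes yourself, as the evidence rests on one model protein in one background.
10. Address fission placement separately, because both double mutants also lack fusion. Map wild-type fission sites from the aggregate edge (0) to the nearest tip or branch point (1), and test against a uniform distribution.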